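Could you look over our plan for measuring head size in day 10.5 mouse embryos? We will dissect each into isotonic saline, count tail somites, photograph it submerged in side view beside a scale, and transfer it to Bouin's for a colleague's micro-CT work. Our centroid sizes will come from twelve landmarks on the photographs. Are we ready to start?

Seeing a fixative in a sizing protocol makes me check the order of events, since preservation can contract delicate tissue. Bouin's can leave these heads 26–27% smaller, whereas formaldehyde–glutaraldehyde takes about 2–8%. Anyone sizing the scans would need to divide by roughly 0.735 and confirm that locally, as not every lab finds the same loss.

That bias requires the chemical to reach the tissue before the image is taken. Your photographs come first, so they already record fresh size, and nothing done afterwards can change them.

Go ahead as written. Place your twelve landmarks, convert to millimetres with the scale, and report centroid size against somite count with no correction.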